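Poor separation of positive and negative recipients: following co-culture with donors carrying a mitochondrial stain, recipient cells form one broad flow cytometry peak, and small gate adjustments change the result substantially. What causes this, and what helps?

Most likely, dye is leaking from donors and staining every recipient a little, swamping any real transfer. Check by giving recipients cell-free, 0.2 µm filtered medium conditioned by stained donors for the full assay duration. A similar shift points to leakage.

Donors keep releasing dye after rinsing, so stain the day before. Titrate the dye down (try 25 to 100 nM for MitoTracker), wash five times, rest donors in dye-free medium for about 24 hours, and wash twice more before mixing. The rest needed may vary with cells and dye, so repeat the medium control and check that donors stay bright. If that medium gives little shift, transfer may simply be small and continuous, or obscured by autofluorescence, which a far-red dye reduces.

Label recipients separately, exclude doublets and dead cells, and fix your gate at the medium control's 99th percentile. With one peak, report median fluorescence relative to that control rather than percent positive. If separation stays poor, switch to mito-GFP donors and confirm uptake by confocal imaging.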